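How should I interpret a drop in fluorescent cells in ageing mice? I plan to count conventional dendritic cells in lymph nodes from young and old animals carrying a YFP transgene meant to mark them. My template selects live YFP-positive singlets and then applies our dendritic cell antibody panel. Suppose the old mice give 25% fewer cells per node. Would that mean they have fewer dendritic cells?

A count made inside a reporter gate reflects both how many target cells exist and what share of them fluoresce. A fall in either could produce your result, and nothing inside the gate tells you which fell.

In the spleen of one CSF1R reporter chicken line, some conventional dendritic cells show little or no signal, for unknown reasons, and gating on the reporter undercounts them. That makes this a risk to check in your mice, though it doesn't establish that they have such cells.

Stain about three mice of each age, plus a wild-type control to show background fluorescence. Acquire with no YFP threshold. Starting from all live singlets, identify dendritic cells by antibodies alone, using CD11c and MHCII with macrophages and other lineages excluded. Confirm the boundaries with fluorescence-minus-one controls. Then see what fraction falls outside your usual YFP gate in each mouse.

If that fraction is negligible at both ages, keep your template. Otherwise, compare the antibody-defined totals, and claim a decline only if it appears there.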